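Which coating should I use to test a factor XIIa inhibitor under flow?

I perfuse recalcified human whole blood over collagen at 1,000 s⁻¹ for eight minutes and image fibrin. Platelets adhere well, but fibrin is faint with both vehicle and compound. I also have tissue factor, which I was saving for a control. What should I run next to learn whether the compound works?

Best answer: Make collagen plus immobilised tissue factor (TF) your primary surface. Collagen alone barely clots in eight minutes, leaving little to inhibit. Although TF seems certain to bypass factor XIIa, the extra fibrin can remain partly dependent on it.

Run both coatings and compare vehicle minus inhibited coverage within each donor, reporting baselines. The absolute drop may well be larger with TF, which need not mean off-target activity. Results are mixed between labs, so check with corn trypsin inhibitor. If that does nothing, adjust TF before judging your compound.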